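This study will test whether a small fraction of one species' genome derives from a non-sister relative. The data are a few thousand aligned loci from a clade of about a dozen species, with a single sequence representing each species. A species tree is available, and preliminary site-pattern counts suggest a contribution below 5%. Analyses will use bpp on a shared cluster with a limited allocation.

A donor, recipient and sister triplet will not suffice, because weak signals from single sequences can gain or lose decisive support as species and other events are added. Evidence on this sensitivity is thin, so we will measure it directly.

All-species runs will start first, on the fixed tree, with loci split randomly into halves for economy and replication. We will identify major gene flow elsewhere, including between ancestral lineages and between sisters, which triplet summary tests miss. Candidates will be fitted in both directions under `thetamodel = linked-msci`.

Meanwhile, we will test the focal event in several triplets and in roughly five-species sets containing lineages involved in the major events. Intermediate and full sets will each be fitted with and without those events.

For every fit and direction, we will tabulate the introgression probability φ, its interval and B ≈ Prior(φ<ε)/Posterior(φ<ε), using a uniform prior with ε=0.01 and then 0.001. B>100 indicates support, and B≤0.01 indicates rejection. We will also inspect donor and recipient θ intervals.

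Introgression will be claimed only if support persists across sets, models and halves, including with all species. Conflicts will be reported as unresolved.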